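Anyone measuring seawater surfactants would assume that combining two cartridge extracts gives more to detect. In fact it reunites substances that the cartridges had usefully parted. Negatively charged surfactants then conceal positively charged ones from the dye, probably by pairing with them, and a whole class can vanish.

Vaccine analysts face something related. In their competitive antibody assay, the preservative thimerosal reaches the plate and depresses the signal, possibly by damaging the reagents. Since low signal there means more antigen, comparison with a standard lacking preservative can flatter the vaccine.

The chemistry differs, but in each case the number reflects both the target and whatever shares its tube.

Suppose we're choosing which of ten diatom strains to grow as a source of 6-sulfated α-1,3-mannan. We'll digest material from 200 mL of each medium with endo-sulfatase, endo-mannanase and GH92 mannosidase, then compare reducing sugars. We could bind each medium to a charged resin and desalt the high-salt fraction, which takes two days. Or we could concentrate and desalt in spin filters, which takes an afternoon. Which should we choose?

The spin filter gives us the equivalent of the pooled extract, with all the secreted polymers together. And our pure mannan standard, like the vaccine standard, is spared their effects. Our error would run downward, though, because our signal rises with the target. We could discard the best producer.

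Take the resin. Perfectly active enzymes can release nothing from diatom exudate until the mannan has been enriched by anion exchange. Other sulfated glycans may be to blame, but the inhibitor is unidentified. A spin-filter negative is therefore inconclusive.

Begin with a 1.35 M NaCl wash and a 2.5 M elution, but since these are new strains, collect salt steps and locate the mannose by acid hydrolysis. Keep the reducing-sugar assay, as the digest yields mostly mannose-6-sulfate, and free mannose needs an extra, exo-acting sulfatase. Correct for recovery, and before rejecting a strain, confirm that added mannan responds as strongly in its eluate as in buffer.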